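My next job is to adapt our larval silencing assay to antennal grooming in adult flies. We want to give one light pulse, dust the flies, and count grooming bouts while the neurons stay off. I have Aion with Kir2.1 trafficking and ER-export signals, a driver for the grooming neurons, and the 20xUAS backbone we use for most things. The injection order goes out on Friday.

I will order 5xUAS instead. With these signals, Aion at 20xUAS can impair behavior before activation, and flies that already groom poorly would make the neurons seem less important. The evidence that 5xUAS suffices covers only one larval neuron type, so I must check adults myself. First I will compare unlit, retinal-fed experimental flies with driver-only and effector-only flies. If grooming differs, I will exclude stray light, retest after 595 nm closing light, and lower expression if the deficit remains. Were we using KCR1, I would begin with its validated 20xUAS lines.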